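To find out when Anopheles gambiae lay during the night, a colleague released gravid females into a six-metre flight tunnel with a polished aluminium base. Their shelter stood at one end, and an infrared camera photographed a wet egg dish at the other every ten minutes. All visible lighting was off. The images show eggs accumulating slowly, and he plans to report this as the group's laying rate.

The camera may be missing much of the laying. In large, dark enclosures, these mosquitoes often deposit eggs on shiny floors, probably mistaking them for water. He should repeat the run with the dish beside the shelter and a dim lamp fixed on it all night, minimising spill. As the evidence is only practical experience, he should compare dish and floor eggs with and without the lamp. Light might also shift laying times, so that needs validating. If true darkness is essential, he can try covering the aluminium with matte material.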